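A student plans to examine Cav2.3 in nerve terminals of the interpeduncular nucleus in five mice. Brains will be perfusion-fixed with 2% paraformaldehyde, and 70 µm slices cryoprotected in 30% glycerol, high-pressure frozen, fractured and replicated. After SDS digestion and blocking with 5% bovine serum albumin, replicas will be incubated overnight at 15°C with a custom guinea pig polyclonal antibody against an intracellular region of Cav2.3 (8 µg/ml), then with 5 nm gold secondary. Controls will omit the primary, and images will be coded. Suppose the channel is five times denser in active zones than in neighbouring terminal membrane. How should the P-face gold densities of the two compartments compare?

SDS replica labelling was developed on cell membranes and junctions in tissues such as liver, then adapted to lightly fixed brain. It relies on proteins staying attached to the replica, SDS exposing their epitopes, and the compartments being recognisable. Cav2.3 suits this well: it is a multipass membrane protein whose cytoplasmic regions are accessible beneath the P-face replica, and 2% paraformaldehyde is a customary fixation. Interpeduncular terminals include unusual crest synapses, but their active zones should still be recognisable from membrane contour and intramembrane particles.

The custom antibody could bind other proteins or the replica itself, and omitting the primary tests only the secondary. Uniform background equal to a tenth of the specific signal outside active zones would reduce the ratio to about 4.6, and it would have to equal that signal to bring the ratio down to three. On a blocked replica from a region this rich in Cav2.3, that much is unlikely, and neighbouring E-faces provide an estimate. Cross-reaction with another active zone protein would escape that check, so knockout tissue is the best validation if the antibody has not had it. Nothing described suggests such a reaction, however.

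Crowding or residual scaffold could also reduce labelling within active zones. SDS removes most cytoplasmic material, though, and even a few hundred channels per square micrometre would average roughly 50 to 70 nm apart, leaving room for antibodies and 5 nm gold. Tight clusters might be modestly undercounted.

The student should expect P-face gold density to be roughly five times higher in active zones than in neighbouring terminal membrane, perhaps slightly less before background subtraction. Incomplete labelling will lower both absolute densities but should largely cancel in the ratio.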